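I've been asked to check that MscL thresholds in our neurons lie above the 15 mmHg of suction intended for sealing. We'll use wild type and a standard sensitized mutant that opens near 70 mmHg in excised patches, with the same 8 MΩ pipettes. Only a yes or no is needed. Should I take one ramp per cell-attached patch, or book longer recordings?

A single ramp tests a structure before it has had any chance to loosen, and an intact support can make an embedded sensor seem less sensitive. With MscL, the cytoskeleton probably explains why early partial responses can hide a difference that later full responses reveal.

Could that overestimate turn my no into a yes? The lower threshold would have to be 15 mmHg or less. But even with cytoskeletal support reduced by excision, the more sensitive channel needs over four times that. Either class of response gives the same answer. I'll take one ramp per patch and report whether the current stays at baseline through 15 mmHg.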